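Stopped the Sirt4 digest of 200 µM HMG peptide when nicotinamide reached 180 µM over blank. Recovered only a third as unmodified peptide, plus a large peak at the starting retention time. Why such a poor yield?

The digest was probably only about a third complete, and that large peak is unreacted HMG peptide. HMG peptide stimulates Sirt4 to hydrolyse NAD+ without removing the acyl group, so less than half of the nicotinamide may represent product. Even a blank without peptide misses this, because the peptide triggers it. The fraction may vary with sequence and conditions.

Get a mass on the peak and quantify it against your starting material. About 130 µM of unchanged peptide would close the balance and confirm this. If it has the deacylated mass, product is eluting where you expected substrate, so coinject standards and use a shallower gradient. If substrate and product together fall well short of 200 µM, look for workup losses by taking a known amount of unmodified peptide through the same steps.

Keep the peak, because you can lyophilise it and digest it again. Try 2 to 5 µM fresh Sirt4 with 2 mM NAD+ near pH 7.5, adding about 1 µM nicotinamidase to relieve nicotinamide inhibition. Follow the peptide by HPLC and stop when the starting peak stops shrinking. A parallel tube without peptide or nicotinamidase will show only how much nicotinamide the prep makes on its own, for example through a contaminant.

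If conversion stalls near half despite fresh enzyme and NAD+, ask whether the HMG was installed as a mixture of stereoisomers, which may react at different rates. If you only need unmodified peptide, having it synthesised is easier.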